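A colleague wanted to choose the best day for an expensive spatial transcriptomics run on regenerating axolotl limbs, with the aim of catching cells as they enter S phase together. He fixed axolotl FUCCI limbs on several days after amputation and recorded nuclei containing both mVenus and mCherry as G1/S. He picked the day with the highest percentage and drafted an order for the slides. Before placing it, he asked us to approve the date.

The date cannot be approved from these counts. Axolotl FUCCI is double-positive at G1/S and again from late G2 through mitosis, as the Cdt1 probe returns before division. His peak could therefore be rich in cells preparing to divide, and he would profile the wrong transition. For now, that class should read "G1/S or G2/M."

He should repeat the candidate days as follows.

1. Give EdU until fixation, for longer than G2 plus M but too briefly for labeled daughters to reach the next G1/S. This choice matters most, because a short pulse misses both the cells yet to replicate and those that have finished. G2 plus M is about 9 hours in spinal cord, which is only a starting guide for limb.
2. Identify mitoses by condensed chromatin and count them separately.
3. Score mVenus-only nuclei as G0/G1 and mCherry-only nuclei as S/G2. Leave dark nuclei unassigned, and investigate silencing or signal loss if they are common.
4. Confirm that mitoses and most mCherry-only nuclei contain EdU, while mVenus-only nuclei essentially lack it. Lengthen the pulse if mitoses are unlabeled, and shorten it if many mVenus-only nuclei are labeled.
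5. Assign unlabeled double-positives to G1/S and labeled ones to G2/M. For each day, calculate G1/S fraction = double-positive fraction × EdU-negative share of double-positives.
6. Plot all classes over time. Choose a transient G1/S peak that coincides with falling G0/G1 and comes before rises in S/G2 and mitosis. One high value demonstrates neither synchrony nor rapid proliferation.

His original date may survive, since a synchronized wave of S entry can make nearly all double-positives G1/S. He cannot assume that in limb, where the split is unmeasured. Evidence from other laboratories is also mixed, so he should follow live limb cells through a full cycle to confirm the two windows.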